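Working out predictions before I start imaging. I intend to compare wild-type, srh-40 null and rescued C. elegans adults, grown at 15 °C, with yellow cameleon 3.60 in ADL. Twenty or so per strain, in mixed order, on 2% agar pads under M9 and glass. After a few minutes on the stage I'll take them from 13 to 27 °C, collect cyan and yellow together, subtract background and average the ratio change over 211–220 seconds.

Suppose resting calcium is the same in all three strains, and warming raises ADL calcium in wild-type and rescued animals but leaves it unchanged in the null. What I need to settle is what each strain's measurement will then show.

Let's follow the signal. Calcium binds cameleon, energy transfer increases, and yellow rises relative to cyan. Equal resting calcium gives us comparable starting ratios, with the indicator's roughly 250 nM affinity leaving room for a rise.

Warming also acts on the indicator, changing fluorophore brightness and calcium binding. Dimming common to both colours divides out, but unequal changes remain. As a rough estimate, we might get several percent of ratio drift, against tens of percent for a clear calcium response. It would have to rival that response to obscure the pattern, and all three strains share the same indicator and ramp, so it should not create a strain difference.

Next, the light has to reach our detector. Warming can shift the pad and focus, but simultaneous collection and background subtraction remove most of that effect. Unequal bleaching could leave a little drift, again shared across strains.

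Provided calcium is still elevated at 211–220 seconds, we expect a clear positive yellow/cyan change in wild type, a similar rise in rescued animals, and a null reading near baseline, possibly with a small offset. Each strain's excess over the null is our best measure of its calcium response.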